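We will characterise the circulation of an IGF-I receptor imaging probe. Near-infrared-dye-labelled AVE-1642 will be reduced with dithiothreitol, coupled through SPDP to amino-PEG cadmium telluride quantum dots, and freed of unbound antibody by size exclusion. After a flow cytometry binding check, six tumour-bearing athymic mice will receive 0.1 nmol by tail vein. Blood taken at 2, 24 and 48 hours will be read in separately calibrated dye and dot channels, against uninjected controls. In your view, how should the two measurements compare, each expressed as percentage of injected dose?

Your two percentages will agree only while dye and dot travel together. SPDP coupling to a reduced antibody leaves an unhindered disulfide, which plasma thiols can exchange over roughly hours to a day. Reduction may also leave labelled chains attached only noncovalently. Neither size exclusion nor flow cytometry tests survival in blood.

Even modest release matters because the products clear differently. Antibody-coated dots are likely to enter liver and spleen within minutes to hours, whereas released antibody can persist much longer, although small fragments will not. If only a few percent escapes before the dots clear, it could dominate the late dye signal.

Separate calibration won't necessarily cancel optical errors either. A neighbouring dot can quench or sensitise the dye, so released antibody may differ in brightness from your intact standard. Uninjected blood corrects only the background.

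I would expect the readings to be closest at 2 hours, with the dye percentage exceeding the dot percentage at 24 and 48 hours, when dots may be near background. The size of that gap needs measuring. Don't treat the dye curve as intact probe: fractionate plasma by size, read both channels against free-antibody and conjugate standards in blood, and use a noncleavable linker if you need the labels to stay together.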